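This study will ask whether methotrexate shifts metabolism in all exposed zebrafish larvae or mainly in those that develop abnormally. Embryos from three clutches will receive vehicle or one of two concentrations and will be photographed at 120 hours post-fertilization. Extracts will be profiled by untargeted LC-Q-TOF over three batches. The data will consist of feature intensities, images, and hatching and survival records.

**Sampling unit.** We intend to analyze larvae individually. Severely abnormal larvae have distinct profiles, and mixed pools could make a large change in a few resemble a modest change in all. Embryos will be exposed and scored separately, and 8–12 survivors per condition, spanning normal and abnormal, will be frozen one per tube.

**Processing.** Features will be filtered on blank ratio, dilution response, reference precision and detection rate. Intensities will be divided by the batch median of a pooled reference, then by the median of same-clutch controls. Phenotype labels on a principal component plot will show whether severe cases account for the separation.

**Preliminary run.** A single larva can match a pool of ten fairly closely in filtered feature count, but this varies among labs. Before the main exposure, one clutch will supply about five samples of each kind, measured with blanks, replicate injections and dilutions. We will compare the retained features, their precision and our priority nucleotide metabolites. Adequate detection and precision in singles will confirm one larva per replicate. Failing that, we will adopt the smallest phenotype-matched pool that measures them adequately.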